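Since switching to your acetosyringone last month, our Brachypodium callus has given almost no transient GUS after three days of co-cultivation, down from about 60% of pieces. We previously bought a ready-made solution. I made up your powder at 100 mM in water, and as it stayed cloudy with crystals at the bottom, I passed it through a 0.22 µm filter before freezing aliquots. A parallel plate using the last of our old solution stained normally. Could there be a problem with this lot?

The likeliest cause is the water used for the stock, rather than the lot. Acetosyringone won't dissolve in water at anything near 100 mM, so the crystals were most of the compound, and the filter removed them. Your aliquots are therefore much weaker than labelled, probably too weak to induce the vir genes well. The normal plate with your old solution fits this and shows that the bacteria, callus and stain are working.

Please discard those aliquots and remake the stock in DMSO. For 100 mM, dissolve 196 mg in a final volume of 10 mL, or 19.6 mg in 1 mL, and vortex until completely clear. Stock made in a sterile tube with clean DMSO is commonly used unfiltered. If you do filter it, use PTFE or nylon, because DMSO attacks cellulose acetate and PES. Ethanol also works, though it may need gentle warming and evaporates more readily in storage.

Keep single-use aliquots at -20°C, away from light. They will freeze solid in DMSO, so thaw and mix them fully. Add 2 mL per litre for 200 µM, or match your previous concentration, once the autoclaved medium has cooled to about 50°C. Remember to remake any infection medium and co-cultivation plates prepared with the water stock.

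To confirm the fix, split one batch of callus and one bacterial culture between the new stock, a DMSO-only control and your old solution if any remains (or a fresh ready-made one). Use 20 to 30 pieces each and stain after three days. I'd expect the new stock to bring you back to around 60%. Callus inoculated over the past month will probably give few stable lines, so it is worth starting replacements now.

If a clear DMSO stock still fails while the ready-made solution works, or the powder won't dissolve in DMSO, send us the lot number and your results so that we can investigate the lot.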